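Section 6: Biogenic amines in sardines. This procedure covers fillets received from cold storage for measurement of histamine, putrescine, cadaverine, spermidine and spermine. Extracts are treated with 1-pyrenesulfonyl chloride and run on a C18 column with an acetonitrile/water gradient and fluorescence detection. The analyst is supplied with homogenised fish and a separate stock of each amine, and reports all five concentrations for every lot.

Steps 3 to 5 matter most, because assigning one peak to each amine can misstate both histamine and cadaverine.

1. Heat with a few hundredfold excess of reagent for 15 minutes at 60 °C and about pH 9.6, then quench with proline. Stay below pH 10 to avoid losing signal.

2. Set excitation to 350 nm and emission near 486 nm. This selects the excimer fluorescence of products bearing several pyrenes, including histamine, although its response is severalfold weaker than that of putrescine.

3. Inject every amine individually at several levels, and examine the complete gradient beside a reagent blank. The four linear amines give one peak each, but fully labelled histamine can give three, spread over several minutes. Keep all that grow with concentration and show excimer emission. Do not rely on ultraviolet absorbance, which may miss one. Where mass spectrometry is available, doubly labelled histamine appears near m/z 640 and a singly labelled product near 376. The three peaks are probably isomers. Supporting evidence is limited, so record the count and times on our instrument.

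4. Tune the gradient until cadaverine and the histamine peak just after it reach a resolution of at least 1.5. Any overlap credits histamine signal to cadaverine.

5. Add together all verified histamine areas in every standard and sample. The two early peaks resemble impurities, but omitting them reduces sensitivity and causes error if the distribution among peaks changes.

6. Compare the calibration slope in spiked sardine with that in pure solution, since fish matrix can make results severalfold low. Do not count on a 1,7-diaminoheptane internal standard to compensate. If the slopes differ, spike portions before extraction, plot area against added concentration, and divide the intercept by the slope.

7. Measure recovery using separately prepared spikes and report it with the results. Histamine can still read low after calibration in matrix.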